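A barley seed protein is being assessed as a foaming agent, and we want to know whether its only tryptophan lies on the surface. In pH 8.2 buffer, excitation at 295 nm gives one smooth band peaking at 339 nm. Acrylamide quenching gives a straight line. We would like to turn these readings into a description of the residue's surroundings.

Calling this residue partly exposed could assign it light that comes from tyrosine. The reason follows from how the signal arises.

Neutral tyrosine barely absorbs at 295 nm, but tyrosinate does, and it emits at 340-345 nm. Acid-base equilibrium gives the ionized fraction as 1/(1 + 10^(pKa − pH)). At pH 8.2, this is 0.5% for a pKa of 10.5, but about 60% if the protein lowers the pKa to 8.

The buffer-corrected spectrum is therefore a sum, F = F(Trp) + F(tyrosinate). A buried tryptophan and tyrosinate can merge into one band near 339 nm. Likewise, the initial quenching slope is f₁K₁ + f₂K₂, where each f is a share of the intensity and each K a quenching constant. The plot can look straight while its slope is too high or too low.

A sum cannot reveal its terms, so measure the second separately.

1. Replace the tryptophan with phenylalanine and record this variant at matched concentration, pH and settings. If its emission is negligible, interpret your data normally.
2. If it emits, titrate its 295 nm absorbance against pH beside free tyrosine, and fit the pKa. A rise near pH 8.2 suggests tyrosinate, provided you exclude impurities, unfolding and cofactor changes. Subtracting its spectrum is only approximate, because mutation can alter the background.
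3. Give the site an absorption beyond that background. Grow a tryptophan auxotroph carrying the single-tryptophan construct, wash it, starve it for about 30 minutes, and add 7-azatryptophan before induction.
4. Excite at 310-320 nm and detect near 380 nm. Confirm that unlabelled protein gives no band and labelled protein still functions normally.
5. Fit the anisotropy decay to r(t) = r₀exp(−t/θ). A θ near 1 ns indicates a mobile side chain, while one matching whole-protein tumbling indicates a fixed one. Mobility supports a surface location without proving it.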